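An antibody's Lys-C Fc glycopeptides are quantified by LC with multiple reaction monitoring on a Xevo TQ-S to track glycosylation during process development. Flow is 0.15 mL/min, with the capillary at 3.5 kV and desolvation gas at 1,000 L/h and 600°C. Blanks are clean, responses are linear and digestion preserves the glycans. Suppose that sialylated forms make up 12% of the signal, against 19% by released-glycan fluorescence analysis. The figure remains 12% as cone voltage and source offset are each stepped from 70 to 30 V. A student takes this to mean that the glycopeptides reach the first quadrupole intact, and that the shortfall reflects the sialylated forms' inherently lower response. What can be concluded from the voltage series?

For the student's reading to hold, no sialic acid can be lost before the first quadrupole, and the remaining gap has to come from response. Clean blanks, linearity and a digestion that preserves the glycans dispose of carryover, saturation and loss during digestion. That leaves the voltage series carrying the whole claim that the ions arrive intact.

Cone voltage and source offset set how hard ions are accelerated through gas as they enter the instrument. If those collisions were stripping sialic acid, I would expect the sialylated share to rise between 70 and 30 V. It stays at 12%, so I have good evidence against loss driven by those voltages over that range.

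But would the series detect damage done earlier? A glycopeptide that lost sialic acid before reaching the cone would be missing at every setting, giving an equally flat result. Upstream, the spray meets 1,000 L/h of gas set to 600°C, which is a lot of heat for only 0.15 mL/min. Evaporation cools the droplets, so the analyte need not approach that temperature, but this protection ends as they dry. Sialyl linkages are especially labile to heat and acid, and the heating was never varied.

Could such a loss go unnoticed? Falling from 19% to 12% would take conversion of about 37% of the sialylated forms. The products would be ordinary neutral glycoforms, counted with the real ones if they coelute and possibly missed if they don't. Losing a constant fraction would also leave the response linear. Nothing stated excludes this.

Lower response remains plausible too, since sialylation can alter ionization, charge-state distribution and the yield of the monitored fragment. However, both explanations predict a flat voltage series, so I can't use it to choose between them.

I conclude only that the shortfall is insensitive to these two voltages from 30 to 70 V. Before assigning a response factor, I would reinject the same digest at the low voltages while stepping the desolvation temperature from 600°C toward 300°C, following absolute areas as well as proportions because desolvation efficiency will change too. A sialylated share climbing toward 19% would point to thermal loss, while one that stays at 12% would make the student's explanation considerably stronger.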